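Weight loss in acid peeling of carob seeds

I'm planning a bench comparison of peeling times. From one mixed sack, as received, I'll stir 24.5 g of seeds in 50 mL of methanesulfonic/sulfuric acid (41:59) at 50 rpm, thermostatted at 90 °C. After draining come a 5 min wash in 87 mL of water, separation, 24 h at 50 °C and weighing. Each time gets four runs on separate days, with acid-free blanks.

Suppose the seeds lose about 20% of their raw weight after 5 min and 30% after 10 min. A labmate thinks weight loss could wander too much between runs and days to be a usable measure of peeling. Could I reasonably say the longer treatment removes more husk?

I'll start with the size of the signal. Losses of 20% and 30% from 24.5 g are about 4.9 g and 7.4 g, so the gap is nearly 2.5 g. Husk makes up roughly 30–35% of a carob seed, and hot concentrated acid degrades it from the outside inward, so those figures fit partial and then fairly extensive peeling.

Could ordinary variation produce that gap? At roughly 0.2 g per seed, each portion holds about 120 seeds from one mixed sack, which averages out much of the difference in size and coat thickness. Temperature, stirring and washing are fixed, and a 15-second slip in draining is worth roughly half a percentage point. I'd roughly expect scatter of one or two points, well short of ten, and the runs on separate days will show it directly.

Next I wonder about water, since the seeds start as received and finish oven-dried. They probably hold around 10% moisture, and some of that will count as loss. The blanks estimate this imperfectly, because intact coats hold water better than stripped ones. But both acid treatments breach the coat and get the same drying. To explain the gap, one group would have to lose nearly all its water and the other almost none, which is implausible.

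Could the extra loss be endosperm? That would matter once the coat was gone and the gum lay exposed to acid and wash water. At 20% loss, though, at least a third or so of the husk should remain, and 30% is still within the husk's share. Pitted endosperms or losses well beyond 35% would concern me more.

So yes, I'd say the 10-minute treatment removes more husk, and weight loss is a usable measure for this comparison. I'd report the figures as weight loss alongside the blanks, since they include a little moisture.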